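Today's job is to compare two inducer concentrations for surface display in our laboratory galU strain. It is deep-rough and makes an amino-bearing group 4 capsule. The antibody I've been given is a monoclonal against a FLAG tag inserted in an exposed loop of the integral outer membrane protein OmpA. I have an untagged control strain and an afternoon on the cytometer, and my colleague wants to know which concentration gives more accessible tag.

Most people would wash the cells and stain them live, and I think that is right here. The strain did make me pause. When the antigen is the loose capsule of a deep-rough mutant, handling probably strips it away, and dilute formalin before washing can preserve the signal. But my antibody recognizes a protein embedded in the outer membrane. Washing won't remove that, so there is no loose target to secure and no reason to add an overnight fixation.

I'll harvest independent cultures at matched density for each inducer concentration and wash them all alike in cold PBS with BSA. They'll get an hour on ice with titrated anti-FLAG, a wash, an hour with fluorescent secondary and a final wash. I'll take the untagged strain and secondary-only tubes through the same steps.

After acquiring at constant settings, I'll subtract background and compare the two concentrations across replicates. If one is consistently dimmer, I'll report that it gives less accessible tag.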